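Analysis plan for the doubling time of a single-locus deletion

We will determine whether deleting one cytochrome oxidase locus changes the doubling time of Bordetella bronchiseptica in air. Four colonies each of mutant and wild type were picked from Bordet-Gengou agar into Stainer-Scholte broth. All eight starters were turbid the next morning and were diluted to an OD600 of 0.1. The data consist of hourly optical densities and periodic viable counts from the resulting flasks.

An intervening passage on Stainer-Scholte agar is warranted when colonies from blood agar fail to start in broth, as happens with the strain retaining only Cta1. All our starters grew after direct transfer, so that problem is absent and the cultures will be analyzed as collected.

For each flask, we will regress ln(OD600) on time during exponential growth and calculate doubling time as ln 2 divided by the slope. We will report the difference between strains with a 95% confidence interval, treating starters as replicates and checking the trends against viable counts.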